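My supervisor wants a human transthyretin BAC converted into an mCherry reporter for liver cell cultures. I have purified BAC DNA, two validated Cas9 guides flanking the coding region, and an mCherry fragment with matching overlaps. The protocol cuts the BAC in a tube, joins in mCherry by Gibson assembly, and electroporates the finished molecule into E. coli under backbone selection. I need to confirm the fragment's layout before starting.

Transthyretin brings one caution to mind. When this locus is replaced in two stages, the temporary rpsL-kanamycin cassette should face against the gene, since the other direction can leave no stable intermediate in E. coli. My protocol joins the reporter directly in a tube, however, so there is no cassette and no intermediate to propagate. I have nothing to reverse. I will place mCherry in the gene's direction so that the transthyretin promoter drives it, assemble as planned, and verify clones by digestion and by sequencing the insert and junctions.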